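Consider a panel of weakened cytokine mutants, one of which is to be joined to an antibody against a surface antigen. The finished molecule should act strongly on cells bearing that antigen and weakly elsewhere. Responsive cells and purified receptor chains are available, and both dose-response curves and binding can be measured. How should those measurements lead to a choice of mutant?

The usual approach selects for low potency or low affinity for one receptor chain, but neither shows that targeting will restore activity.

A potency curve reflects both attachment to the cell and signaling afterward, so damage to either can shift it. A single-chain measurement omits the other contacts a cell offers. Thus a weakened IL-12 p35 mutant can bind isolated IL-12Rβ2 poorly and still bind cells well. On PD-1-positive reporters it gains essentially nothing from anti-PD-1, while a p40 mutant with poor cell binding gains greatly, probably because the antibody substitutes for missing attachment.

It follows that attachment should be measured directly, by flow cytometry against wild type on intact cells with the whole receptor, omitting the antibody that would mask it. Prioritize weak binders that retain some signaling. Beyond those IL-12 designs, this is only a ranking, since its predictive value isn't established.

To isolate targeting's contribution, change only the antibody. Titrate targeted and matched irrelevant-antibody fusions on responsive, antigen-positive cells through doses that signal. Overlap means no rescue there. Commit to a mutant whose targeted curve lies clearly at lower doses.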